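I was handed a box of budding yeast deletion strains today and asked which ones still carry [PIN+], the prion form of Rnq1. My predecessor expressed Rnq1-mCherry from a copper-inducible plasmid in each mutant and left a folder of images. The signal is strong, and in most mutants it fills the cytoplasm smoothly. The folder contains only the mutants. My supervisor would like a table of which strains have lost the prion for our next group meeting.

Before I write "lost" anywhere, I need to know whether this fusion can show aggregates that are already there. Sup35NM-mCherry usually looks diffuse in known [PSI+] strains, probably because cleavage frees soluble fragments that still fluoresce. That mechanism is unproven, and the evidence covers overexpressed Sup35NM with C-terminal tags and two-residue linkers. My Rnq1 fusion may be fine, but brightness cannot tell me so. It needs its own positive control.

1. I will enter the smooth strains as undetermined for now.
2. I will put this exact plasmid into known [PIN+] and [psi-][pin-] strains, with a GFP version in parallel. Starting with 50 µM copper sulfate, I will find the shortest induction that gives clear foci in the positive. This step matters most, because if that strain stays diffuse with mCherry, the negatives in the folder are uninterpretable.
3. If mCherry misses foci that GFP reveals, I will switch to GFP, or validate TagRFP-T if we need red. I won't chase proteases, since neither MG132 nor deleting PEP4 or PRB1 rescues the Sup35NM reporter.
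4. I will image the mutants again beside both controls and compare the fractions of cells with foci. Rings and rods get their own column, since overexpression can create new aggregates.
5. I will confirm the calls by looking for SDS-resistant Rnq1 on a semi-denaturing agarose gel.

If the reporter looks suspect, I can lyse both controls with glass beads under non-denaturing conditions, add SDS buffer at room temperature, and run SDS-PAGE. Boiling would destroy the fluorescence. I will scan the whole gel, including the wells, where aggregates stay. Weak well signal and strong fragment bands in the positive, relative to GFP, would point to cleavage. A Western blot won't do, because it cannot tell me whether the fragments glow.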